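It is easy to conclude that whatever antibacterial activity honey loses to catalase was due to its peroxide, which that enzyme destroys. However, catalase also softens the effect of methylglyoxal, another ingredient, by an uncertain mechanism. Peroxide can thus receive too much credit.

The error can also run backwards. Aminooxyacetate, given to stop bacteria making hydrogen sulfide, sometimes increases their output. It probably hits related enzymes that use up sulfide, so the gas released reflects changes on both sides of the balance.

In each case, one reagent appears to affect two contributors to a single reading.

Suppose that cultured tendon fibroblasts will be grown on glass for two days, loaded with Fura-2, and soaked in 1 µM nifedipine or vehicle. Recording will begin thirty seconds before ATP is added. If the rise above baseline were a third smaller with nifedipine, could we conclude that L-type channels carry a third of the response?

A share is being calculated from one inhibitor, so any side action on the signal is folded into it.

- **Reagent:** nifedipine matches catalase and aminooxyacetate.
- **Credited process:** L-type entry matches peroxide action and sulfide production.
- **Hidden contributor:** disturbed resting calcium would match methylglyoxal action and sulfide consumption.

An elevated baseline or depleted store could create the missing third, while a continuing climb could conceal a larger block. The conclusion therefore doesn't follow.

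Nifedipine can raise calcium unaided in lung fibroblasts, even at 1 µM, possibly through the calcium-sensing receptor. That evidence is narrow, and tendon cells need their own check. Look first for entry with 50 mM KCl, lowering NaCl equally. Then record two minutes without drug and five to ten with it, before any ATP, including vehicle runs. Accept an L-type contribution only if depolarisation evokes entry and a blocker that is quiet alone reduces both that entry and the ATP response.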